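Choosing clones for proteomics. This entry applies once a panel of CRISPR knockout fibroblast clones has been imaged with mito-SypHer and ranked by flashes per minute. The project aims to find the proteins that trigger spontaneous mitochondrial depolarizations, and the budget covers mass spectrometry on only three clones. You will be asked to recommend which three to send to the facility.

1. Reimage candidates with TMRM and SypHer simultaneously. Flashes are pH responses to depolarization, so a flashless clone may have an intact trigger.
2. Identify transient drops in TMRM alone, then score each for a coincident flash. Starting from SypHer would miss unanswered drops.
3. Tabulate drops per minute and the proportion flashing, to separate initiation from response.
4. Send clones whose drop rate changed, because these point to the trigger.
5. Confirm that the parental proportion is around 90% or higher before shipping, because findings elsewhere are inconsistent.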